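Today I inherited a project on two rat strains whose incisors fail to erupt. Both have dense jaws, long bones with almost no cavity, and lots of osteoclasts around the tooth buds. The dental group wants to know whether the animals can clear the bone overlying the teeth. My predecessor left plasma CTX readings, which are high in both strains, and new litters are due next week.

I need to see these cells excavate bone. In dense-boned mice, nearly idle osteoclasts can coexist with CTX over twice normal, and rats may behave likewise. Normalizing to TRAcP 5b could mislead me too, because one defect might hinder both resorption and TRAP export.

With so little marrow, I'll raise osteoclasts on bone slices from the spleens of each strain and its healthy littermates. For each pup, I'll divide eroded area by osteoclast number. An affected/healthy confidence interval under my margin, fixed beforehand from healthy variation, means defective resorption despite the plasma.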